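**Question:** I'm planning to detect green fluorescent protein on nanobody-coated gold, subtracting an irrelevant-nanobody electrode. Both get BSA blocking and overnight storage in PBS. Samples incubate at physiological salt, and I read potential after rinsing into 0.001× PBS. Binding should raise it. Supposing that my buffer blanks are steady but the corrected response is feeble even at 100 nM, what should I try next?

**Best answer:** Most people would blame charge screening by salt, but your dilute reading buffer already addresses that.

Look instead at what you subtract, because it also meets the sample. A correction misleads whenever its reference responds differently from the way you assumed. In one mass spectrometry method for chlorine, phosphorus depletes the reference ions more than the chlorine signal, so normalising to them overestimates chlorine.

Your equivalent is a control that climbs on meeting protein. As your sensor climbs too, subtraction would erase real binding, and you might discard a good nanobody.

BSA-blocked nanobody controls can do exactly this, by an unknown mechanism, even when the protein washes away. Protein-free blanks won't show it. Plot the electrodes separately across your concentration range. If the control moves, leave both kinds overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse and take fresh baselines. The control should now stay within blank variability, with the concentration dependence coming from the sensor.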